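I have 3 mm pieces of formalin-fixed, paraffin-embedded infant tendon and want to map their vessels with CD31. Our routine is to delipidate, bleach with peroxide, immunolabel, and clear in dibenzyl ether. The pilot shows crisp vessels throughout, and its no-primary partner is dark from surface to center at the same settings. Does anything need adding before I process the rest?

Go ahead with your routine as it stands. Thick blocks need extra treatment when lipofuscin or blood stays bright after peroxide. In that case, copper sulfate goes before the antibodies, because applying it afterward suppresses labeling in cleared tissue. Your no-primary piece is dark throughout, so there is no interfering pigment to quench. Experience differs among labs and specimens, so keep a no-primary piece in each batch. Check its surface and center at the settings used for the labeled pieces, and map the vessels as planned while it remains dark.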